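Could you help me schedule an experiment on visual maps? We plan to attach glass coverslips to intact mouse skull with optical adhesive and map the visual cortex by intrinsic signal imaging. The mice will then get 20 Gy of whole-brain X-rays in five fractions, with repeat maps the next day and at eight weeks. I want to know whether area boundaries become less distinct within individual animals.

These maps are built from tiny changes in reflected light that has crossed the glass, adhesive and bone twice. Extra scattering in any layer could soften a boundary while the cortex stays the same.

That matters because, anecdotally, about 30 Gy of fractionated X-rays can spoil the optics of cemented Plexiglas windows. It is an open question whether glass, your adhesive or your dose would do likewise. Ordinary shams cannot correct for it, as their implants go unexposed.

You need a baseline and a next-day map, so test your preparation beforehand. Implant a few mice of one age, and measure clarity, reflectance and vessel sharpness at locked illumination and camera settings. Give half all five fractions and the others matching anesthesia alone. Remeasure the next day and through week eight.

Equal deterioration means the preparation needs work. Greater deterioration after X-rays means giving up the paired maps, implanting after treatment and using separate age-matched controls. Go ahead with your present schedule only if both groups keep a clear view.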